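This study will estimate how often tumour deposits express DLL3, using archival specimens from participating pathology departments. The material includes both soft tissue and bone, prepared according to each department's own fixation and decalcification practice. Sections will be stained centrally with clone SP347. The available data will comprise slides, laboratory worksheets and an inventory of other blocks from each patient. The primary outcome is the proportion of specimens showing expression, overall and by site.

Status will be assigned from staining pattern and processing history together. Simply counting stained specimens would assume that preparation can only lower the estimate. In fact, a day or two in formic/hydrochloric acid can push it either way, by fading real expression and by producing membrane staining on non-expressing cells.

1. The decalcifying agent and duration will be extracted from the worksheets before any slide is interpreted.

2. Newly cut sections will be assessed separately for membranous staining and for the granular cytoplasmic staining typical of true expression.

3. Where prolonged strong acid was used and only membranes stain, the result will be "indeterminate, possible decalcification artefact", regardless of extent. Such specimens will never enter the positive count on that slide's evidence. They will not enter the negative count either, because true signal could have been destroyed. Weak or mixed staining in undecalcified tissue will be accepted as usual.

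4. Indeterminate results will be settled on other tumour, ideally from the same deposit, that is undecalcified or has had validated gentle decalcification. A repeat stain of the affected block will not suffice.

5. Every process will be tested at its real exposure times on replicates of known negative, low-expressing and higher-expressing material. The reference will be matched material fixed for 24 hours in neutral buffered formalin alone. The treated negative is essential, as ordinary controls cannot display acid-induced staining.

6. Two observers will assess localisation and compute H-scores (1 × percent weak + 2 × percent moderate + 3 × percent strong, range 0–300). Acceptance requires unstained negatives, detectable low expressers, an unchanged pattern and score differences in line with replicate and observer variation.

The proportion positive will be presented among evaluable specimens, by site and process, alongside the number unresolved. Support for this rule is narrow and comes from cultured cells. It does not cover short acid exposures, EDTA or other antibodies, which will need their own validation.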